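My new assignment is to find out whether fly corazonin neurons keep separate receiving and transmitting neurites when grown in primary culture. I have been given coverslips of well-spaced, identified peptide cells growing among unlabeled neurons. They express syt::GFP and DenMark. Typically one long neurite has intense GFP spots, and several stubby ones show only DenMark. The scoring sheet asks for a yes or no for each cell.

Ticking "yes" would assume that the stubby neurites release nothing. Yet those intense spots could be packets of peptide granules, which syt::GFP may favor, leaving clear-vesicle contacts undetected. I need sister cultures carrying nsyb::GFP, with corazonin staining on both sets. Wherever DenMark and nsyb::GFP puncta coincide without corazonin, I'll suspect two-way traffic and check identified neurites by electron microscopy for clear vesicles clustered opposite a postsynaptic thickening. If both reporters are absent, I'll score input. Support for this bias is narrow, so my cultures could go either way.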